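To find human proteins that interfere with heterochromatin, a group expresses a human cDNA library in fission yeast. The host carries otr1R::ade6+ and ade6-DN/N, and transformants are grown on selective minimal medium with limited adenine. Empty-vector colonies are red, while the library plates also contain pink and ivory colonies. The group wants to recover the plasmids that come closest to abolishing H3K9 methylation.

**Question 1. What would a transformant with no H3K9 methylation look like?**

It should resemble clr4∆ with the same endogenous ade6 allele. That means clearly pink in this ade6-DN/N host, whereas an ade6-m210 host would be faint pink or close to white. The group should confirm the allele, put empty vector into both the parent and a matched clr4∆, and grow them on the library medium for the same time at the same temperature. This calibration is essential. The color evidence comes from yeast mutants, other laboratories have had mixed results, and minimal medium or cDNA expression could change the picture.

**Question 2. Which transformants deserve priority, and why might ivory mislead?**

Those matching the clr4∆ control come first. That control already lacks the mark entirely, so a paler colony cannot have lost more. Disturbed chaperones or RNA polymerase II transcription can produce near-white colonies, as can silencing of the pigment pathway gene ade5. Ivory clones belong in a separate collection if such effects are of interest, with reporter RT-qPCR to show whether they are desilenced.

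The chosen clones should be restreaked under plasmid selection beside both controls. Marked slowness or temperature sensitivity with ample adenine lowers their priority, because loss of Clr4 alone does not cause it. Ranking by growth without adenine would be misleading, since chaperone defects can give better growth than clr4∆.

**Question 3. What evidence would justify calling a plasmid a hit?**

Pink alone is insufficient, because blocking RNAi also gives pink. The group should look by RT-qPCR for strongly increased tlh or cenH RNA, which RNAi and chaperone defects generally do not produce. It should then measure H3K9me2 by ChIP at native dg and tlh against act1. The desired clones approach background at both sites. Impaired RNAi leaves tlh methylated and around a third to a half of the dg signal. Testing only the reporter would miss this distinction, as either defect removes its methylation.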